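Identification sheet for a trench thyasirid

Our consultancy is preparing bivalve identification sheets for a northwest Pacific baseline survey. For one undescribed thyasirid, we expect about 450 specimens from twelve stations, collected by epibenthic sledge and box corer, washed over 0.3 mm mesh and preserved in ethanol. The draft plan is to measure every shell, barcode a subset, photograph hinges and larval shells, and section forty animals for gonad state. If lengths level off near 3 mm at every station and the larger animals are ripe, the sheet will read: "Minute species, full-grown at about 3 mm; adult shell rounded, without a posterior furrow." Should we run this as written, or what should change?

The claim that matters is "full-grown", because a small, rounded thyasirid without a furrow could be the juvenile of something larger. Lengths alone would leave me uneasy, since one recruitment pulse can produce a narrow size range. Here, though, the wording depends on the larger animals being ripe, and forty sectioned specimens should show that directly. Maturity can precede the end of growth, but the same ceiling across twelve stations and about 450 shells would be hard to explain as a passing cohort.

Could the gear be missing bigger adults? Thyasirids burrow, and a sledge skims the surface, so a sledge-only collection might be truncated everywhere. How much of that gap does a box corer actually close? It reaches deeper, but only the layers recovered and sieved count, and I do not know how deep a larger animal would live. It also covers very little seabed. If each station supplied a quarter of a square metre, the total would be three square metres, and a population of one large adult per three square metres would be missed entirely over a third of the time. Clumping would make that worse.

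So the common ceiling argues against a passing cohort, but it could still reflect using the same gear twelve times. Sections would show that breeding has begun without showing that growth has ended. Shell form is equally open, because a furrow or angular outline could develop at sizes never collected. The species may well be minute, but testing that would take large volumes of deeply dug sediment.

I would keep the measurements and change the sheet: "Examined shells reach about 3 mm and are ripe, rounded and unfurrowed at that size. The gear may miss larger individuals of different shape, so full-grown size and form remain unconfirmed."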